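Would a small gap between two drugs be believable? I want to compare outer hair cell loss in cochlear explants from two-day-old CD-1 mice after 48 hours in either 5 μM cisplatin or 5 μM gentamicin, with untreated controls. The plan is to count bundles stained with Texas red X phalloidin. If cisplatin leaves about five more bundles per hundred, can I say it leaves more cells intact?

Best answer: Not from bundles alone, because the two drugs inflate that count unequally. In newborn CD-1 explants at your dose and duration, cisplatin leaves somewhat under ten outer hair cells per hundred with a bundle but no detectable body. Gentamicin leaves only about two per hundred. The mismatch could account for your whole gap.

Fix and permeabilize the tissue, and keep your Texas red X phalloidin at 1:200. Add a stain for cell bodies, using 1:1000 rabbit anti-myosin VIIa followed by 1:500 Alexa Fluor 488 anti-rabbit antibody. Over a fixed length at matched cochlear positions, focus beneath each bundle and count the cell only when a body is attached.

Bundles would be a fair approximation for gentamicin by itself, but a comparison needs one rule. Apply it to the controls as well, since their background level of bodiless bundles isn't established. Don't substitute a subtraction of the rough rates above. Double-label all three groups and judge the drugs by the cells that keep both parts.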